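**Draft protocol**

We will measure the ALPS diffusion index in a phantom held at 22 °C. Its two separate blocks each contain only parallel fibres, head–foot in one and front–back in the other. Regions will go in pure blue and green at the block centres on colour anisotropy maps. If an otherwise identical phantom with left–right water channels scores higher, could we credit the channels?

**Comments**

Temperature changes diffusivity, but you are holding it constant. More interesting is that you judge voxels by their dominant direction, which can conceal another contributor to a score and so distort rankings. Fungus-infected Arabidopsis families can rank as resistant by height, probably just because they develop quickly.

In brains, left–right fibres inflate ALPS even within pure blue or green voxels, which is why regions are placed on maps that reveal crossings. That requires a second fibre population in the voxel. Each of your blocks has only one, and neither runs left–right. Ordinary placement is therefore sound, and a reproducible increase can be credited to the channels.

1. Scan both phantoms with identical settings.
2. Place equal-sized regions on the ordinary colour maps.
3. Compare the indices across repeat scans.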